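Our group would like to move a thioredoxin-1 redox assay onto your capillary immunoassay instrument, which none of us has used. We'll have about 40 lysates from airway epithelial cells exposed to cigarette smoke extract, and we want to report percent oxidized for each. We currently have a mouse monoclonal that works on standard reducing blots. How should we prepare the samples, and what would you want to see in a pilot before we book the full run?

I'd tag the thiols to create a size shift, because reduced and oxidized thioredoxin-1 are both about 12 kDa and won't otherwise resolve. Quench cells in cold 10% TCA, wash with acetone, redissolve in buffered SDS with PEG-maleimide, then remove excess tag. Oxidized protein takes fewer tags.

In a pilot on the lowest molecular weight range, I'd want:

- Resolved peaks from DTT-treated and diamide-treated controls, with mixtures giving the expected ratios.
- Similar total signal with and without tagging, since PEG can hide your antibody's epitope.
- A linear dilution series, starting around 0.2 to 1 mg/mL, with antibody tried at 1:10 to 1:250.
- Replicates agreeing within about five percentage points.

Report oxidized peak area over total. If tagging spoils detection, try a polyclonal, or fall back on iodoacetic acid labelling and urea PAGE.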